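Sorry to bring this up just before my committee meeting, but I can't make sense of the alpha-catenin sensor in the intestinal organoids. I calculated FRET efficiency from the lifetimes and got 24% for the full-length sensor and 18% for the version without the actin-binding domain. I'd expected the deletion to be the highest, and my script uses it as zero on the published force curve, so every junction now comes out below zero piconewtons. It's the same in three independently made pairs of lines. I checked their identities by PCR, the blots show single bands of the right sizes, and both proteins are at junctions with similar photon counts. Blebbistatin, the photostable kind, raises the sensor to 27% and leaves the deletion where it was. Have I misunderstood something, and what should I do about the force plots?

Your expectation was reasonable, but the deletion is evidently not a valid zero for this sensor. Truncated controls usually show more FRET than their sensors, but the order can reverse even when the sensor works. The negative forces come from using the deletion as zero and aren't evidence of compression. The rise from 24% to 27% with blebbistatin, with the deletion unchanged, supports myosin-dependent tension on the sensor.

Your checks make a mix-up or degradation unlikely. The cause is uncertain, with three explanations worth testing:

1. The deletion may change the module's conformation or fluorophore orientation, and so its unloaded FRET, or allow unintended attachments that load it. Suspect conformation if the gap persists in dilute lysates. A full-length actin-binding point mutant, or a module placed at the terminus where it bears no load, may be a better control. Before using either as a baseline, check that it localises like the sensor, reads consistently across regions and has higher FRET, which the sensor approaches on relaxation.
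2. Full-length protein may have more FRET between neighbouring molecules, because actin binding clusters it. Similar photon counts don't rule out tighter packing. Co-express donor-only and acceptor-only versions of each construct, then use any FRET you see to estimate that contribution.
3. The donor reference or fit may not suit both constructs. Refit pooled junctional decays identically, ideally against matched donor-only versions, which should read longest and define zero FRET, though not zero force. Comparing junctional and cytoplasmic lifetimes in your existing images is also a quick first test, since a gap confined to junctions favours packing.

For the committee, replace the force plots with lifetime or FRET efficiency for both constructs, with and without blebbistatin, showing each independent pair of lines. You could say, "The sensor reports a myosin-dependent change of three percentage points, but the deletion has a different baseline, so absolute forces are not yet calibrated."

I wouldn't simply make 27% the new zero, because blebbistatin can leave residual tension and alter clustering. If you're asked for piconewtons, give only a clearly labelled provisional estimate relative to blebbistatin, and only if the published curve used your linker and fluorophores. Afterwards, see whether stronger unloading with latrunculin reaches a plateau while junctions remain intact. If the baseline stays uncertain, relative FRET changes in the full-length sensor, between regions or treatments, are still a sound result to report.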